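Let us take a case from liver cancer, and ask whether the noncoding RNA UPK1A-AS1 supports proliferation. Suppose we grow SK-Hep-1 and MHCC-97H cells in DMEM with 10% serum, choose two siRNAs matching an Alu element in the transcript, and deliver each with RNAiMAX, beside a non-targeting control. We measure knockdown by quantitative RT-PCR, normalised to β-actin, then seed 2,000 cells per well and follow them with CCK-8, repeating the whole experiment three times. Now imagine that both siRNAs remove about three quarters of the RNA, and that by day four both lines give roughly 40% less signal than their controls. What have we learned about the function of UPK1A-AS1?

We have learned very little about UPK1A-AS1 itself. These two siRNAs reduce the CCK-8 signal, but we cannot attribute that to loss of this RNA.

The reason is the sequence we targeted. The human genome contains about a million Alu elements, and closely related copies sit in many other transcripts, including the 3′ untranslated regions of mRNAs. Each siRNA is therefore likely to have many perfect or near-perfect matches, and silencing some of them could easily slow growth by this much.

Ordinarily, agreement between two siRNAs reassures us, because their unintended targets differ. Here both recognise the same repeat, so those targets probably overlap. Both cell lines express Alu-containing RNAs, the non-targeting control does not engage them, and three repeats simply reproduce the ambiguity. Our RT-PCR shows that UPK1A-AS1 fell, but not what fell with it.

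We should repeat the experiment with siRNAs against unique regions of the transcript, then try to restore growth with an siRNA-resistant version. If both succeed, we can conclude that UPK1A-AS1 supports proliferation.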